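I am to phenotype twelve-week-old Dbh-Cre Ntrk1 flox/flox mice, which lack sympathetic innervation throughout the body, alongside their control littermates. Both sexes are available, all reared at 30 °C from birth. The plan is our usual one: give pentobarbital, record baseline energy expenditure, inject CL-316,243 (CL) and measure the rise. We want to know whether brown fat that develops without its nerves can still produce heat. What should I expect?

I should expect the mutants to look bad in that assay, whatever the state of their brown fat. Under pentobarbital, their CL response can be markedly blunted even when brown fat respiration and UCP1 are normal. Much of the gap depends on the anesthesia. Inadequate oxygen delivery or an unmasked insulin secretion defect might explain it, but the mechanism isn't established.

So my main change is to measure them awake. I'll put each mouse in its own metabolic cage at 33 °C, allow 90 minutes of acclimation, inject saline, and then give 1 mg/kg CL. I'll average CL-induced energy expenditure over minutes 40–180, counting from the saline injection. Then I'll run an ANCOVA with genotype, sex and body weight, comparing genotypes within each sex. Weight matters because the mutants can be lighter.

This can remove most of the gap, although the males may keep a deficit. Movement and handling will make the traces noisier. I'll plot the whole time course too, since an early window would make a slow response look like a weak one.

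Any remaining gap still won't tell me where the fault lies, because a whole mouse has to deliver drug, oxygen and fuel to the tissue. I'll therefore digest brown fat in 2 mg/mL type 1 collagenase and record oxygen consumption at baseline, then after successive additions of 1.25 µM CL, 1 µM oligomycin and 10 µM FCCP. I'll run the genotypes side by side and repeat with the chambers swapped. Rates normalized to basal don't measure whole-depot capacity, so I also need depot mass and thermogenic proteins. Warm rearing should have removed most tissue differences.

I'll book the metabolic cages first, and I'll call a deficit intrinsic to brown adipocytes only if the isolated cells also respond poorly.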